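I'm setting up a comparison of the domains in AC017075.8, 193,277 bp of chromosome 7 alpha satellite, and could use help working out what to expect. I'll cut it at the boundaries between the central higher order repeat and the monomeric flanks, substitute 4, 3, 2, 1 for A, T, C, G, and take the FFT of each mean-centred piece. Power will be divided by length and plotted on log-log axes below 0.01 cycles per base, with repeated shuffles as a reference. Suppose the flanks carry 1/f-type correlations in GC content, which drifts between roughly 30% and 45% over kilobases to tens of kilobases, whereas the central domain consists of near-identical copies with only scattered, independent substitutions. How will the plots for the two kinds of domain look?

If you wrongly concluded that the flanks lacked 1/f structure while the shuffles looked fine, the step to suspect would be the encoding, because shuffling cannot reveal a signal lost when bases became numbers. That would happen if A and T had about the same average value as C and G. Yours average 3.5 and 1.5, so moving from 30% to 45% GC shifts the local mean from 2.9 to 2.6. The drift contributes a variance of roughly 0.005 to 0.01 against a total near 1.2, but it is concentrated at the lowest frequencies. As a rough estimate, it should match the shuffle level near 0.001 cycles per base and exceed it several-fold to tenfold near 0.0001. Your encoding will therefore see it.

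The other limit is flank length, since a piece contains no frequencies below the reciprocal of its length. Flanks of only a few kilobases would lose most of the rise, whereas pieces of a few tens of kilobases retain about a decade of it. That is enough to see, although the fitted slope will be imprecise. Dividing power by length makes the noise backgrounds comparable, but sharp repeat peaks still grow with the length of the piece.

Expect the flanks to show a ragged rise towards low frequency, climbing above their flat shuffles with a slope approaching −1 and levelling off at higher frequencies. A monomer peak should appear near 1/171, or 0.00585 cycles per base. The central domain should show no such rise. It will have sharp lines at multiples of the higher order repeat frequency, about 0.00037 for a sixteen-monomer unit, including the monomer line. Between those lines and below the first, independent substitutions give an approximately flat floor. That floor should lie well below the shuffles, because shuffling spreads the power held in the repeat lines across all frequencies.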